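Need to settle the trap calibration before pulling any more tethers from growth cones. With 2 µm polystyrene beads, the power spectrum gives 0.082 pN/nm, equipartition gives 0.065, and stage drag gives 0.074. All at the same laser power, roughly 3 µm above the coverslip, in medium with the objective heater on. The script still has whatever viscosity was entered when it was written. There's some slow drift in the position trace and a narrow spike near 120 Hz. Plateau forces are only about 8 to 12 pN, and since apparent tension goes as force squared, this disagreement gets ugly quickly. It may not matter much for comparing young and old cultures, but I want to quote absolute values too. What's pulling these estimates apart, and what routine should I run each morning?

My best bet is a position calibration error, with drift and the wrong drag coefficient on top. Stiffness from the corner frequency is independent of your nm/V factor, whereas drag scales with its inverse and equipartition with its inverse square. Overestimating displacement by 11% would turn 0.082 into 0.074 and 0.067, very close to your numbers. Check by stepping a stuck bead through the trap with the piezo, or check the pixel size if you track by camera.

Drift and the 120 Hz spike, probably room lighting or mains pickup, add variance and lower the equipartition estimate. Detrend an existing trace and remove the spike to see how much it recovers, then try recording with the lights off.

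Viscosity shifts the spectrum and drag estimates together, so it cannot explain their gap, but it matters for absolute values. Water is 1.00 mPa·s at 20 °C and 0.69 at 37 °C, with medium slightly higher. Faxén's wall correction adds about 23% to the drag with the bead centre 3 µm up. Update both together, since these errors may be partly cancelling.

Each morning, let the laser and heater settle for 45 to 60 minutes, measure the temperature near the focus, and set the height from the coverslip. Check nm/V, then record 30 seconds on each of three to five beads, at 20 kHz or more with a photodiode. Fit the spectra, excluding the drift and spike, and use that stiffness. Cross-check with drag at several speeds in both directions, aiming for agreement within 5 to 10%. If they still disagree, calibrate with a sinusoidal stage oscillation, which gives stiffness and nm/V without assuming the drag coefficient.

Record the zero before and after every tether, because 10 pN is only about 130 nm of displacement. Interleave young and old cultures, and quote the calibration uncertainty, remembering that 10% in force becomes 20% in tension.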